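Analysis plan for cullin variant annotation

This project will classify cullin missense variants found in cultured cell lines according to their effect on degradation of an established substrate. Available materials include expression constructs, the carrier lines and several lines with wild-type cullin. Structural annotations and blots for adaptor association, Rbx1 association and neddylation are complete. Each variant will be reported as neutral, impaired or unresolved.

The usual first pass would label conservative, normally assembling variants neutral. However, limited evidence suggests that these can weaken substrate recruitment and impair degradation, even from outside known interfaces.

We will therefore quantify substrate per adaptor in adaptor pulldowns with vector, wild type and variant, matching expression and equalizing substrate by brief proteasome inhibition. We will also deplete cullin and adaptor separately in carrier and control lines, verifying depletion.

Neutral calls will require wild-type substrate lowering, preserved recruitment and substrate accumulation after depletion. Discordant findings will remain unresolved.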